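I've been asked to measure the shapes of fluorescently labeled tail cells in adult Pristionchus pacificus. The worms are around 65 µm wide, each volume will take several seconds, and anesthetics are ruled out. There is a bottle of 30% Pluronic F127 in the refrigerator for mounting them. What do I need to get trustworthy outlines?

I need a tail that stays put, and a solid-looking gel doesn't guarantee one. Adult C. elegans crawl about 100 µm in five seconds in this material, or about 25 µm with 40 µm spacers. That would distort any cell outline. With gel and 30 µm spacers, their mid-bodies and tails move only 1–2 µm, while their noses still wave.

My species is different, and results vary between labs even for C. elegans, so I'll try that gap and check it. Short movies with and without compression will let me compare cell movement per volume with the thinnest feature I must outline.

I'll keep 30 µm polystyrene beads in 30% w/v F127 at 4°C, then spread some on a coverslip and around worms in 10 µL of buffer. Within two minutes I'll press evenly to a single layer of beads and leave the slide to gel at room temperature. After ten minutes or so of imaging, I'll lift the glass and dissolve the gel in buffer. My first job is to order the beads.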